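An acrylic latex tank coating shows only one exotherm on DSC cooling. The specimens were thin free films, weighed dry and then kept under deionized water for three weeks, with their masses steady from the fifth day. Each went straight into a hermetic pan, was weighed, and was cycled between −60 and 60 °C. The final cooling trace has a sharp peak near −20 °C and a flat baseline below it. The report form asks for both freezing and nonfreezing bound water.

Report freezing bound water as not detected, and calculate the remainder as usual. An empty region between −40 and −50 °C is suspect when a dry film first meets water in the pan shortly before the run. Water probably has too little time to penetrate, even with thermal cycling, and the remedy is about a week of immersion. These specimens spent three weeks submerged and had stopped gaining mass, so further soaking is unnecessary.

1. Subtract the dry mass from the loaded film mass to obtain total water.
2. Integrate the exotherm near −20 °C and divide its heat by the crystallization enthalpy to obtain free water.
3. Subtract free water from total water and divide by dry polymer mass. With no colder peak, all of this bound water counts as nonfreezing.

Record the enthalpy you chose. Supercooled water releases roughly 290 J/g at −20 °C, so the conventional 334 J/g makes the bound fraction look larger. Enter the immersion time beside the result.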